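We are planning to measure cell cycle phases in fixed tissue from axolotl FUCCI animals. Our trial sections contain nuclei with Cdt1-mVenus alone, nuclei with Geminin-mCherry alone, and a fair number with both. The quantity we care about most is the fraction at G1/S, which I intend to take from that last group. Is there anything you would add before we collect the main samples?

Add a long EdU pulse ending at fixation. These probes overlap at G1/S and again at G2/M through mitosis, so color alone overcounts G1/S. The pulse must outlast G2 plus M, roughly 9 hours in spinal cord, yet end before labeled daughters reach G1/S. Short pulses leave both groups largely unlabeled. Count EdU-negative double-positives as G1/S, since they have yet to replicate detectably, and EdU-positive ones as G2/M. Because reports from other labs are mixed, check in your tissue that mitoses are double-positive and labeled, while mVenus-only nuclei remain essentially unlabeled.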